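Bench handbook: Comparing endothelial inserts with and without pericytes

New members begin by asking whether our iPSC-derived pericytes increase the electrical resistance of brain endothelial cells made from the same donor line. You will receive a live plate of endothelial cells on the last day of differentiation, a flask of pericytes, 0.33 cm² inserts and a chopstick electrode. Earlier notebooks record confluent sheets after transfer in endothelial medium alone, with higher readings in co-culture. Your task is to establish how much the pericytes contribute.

1. **Include 10 µM Y-27632 at replating, although these cells were never frozen.** Release them with Accutase for 15–20 minutes, pool them, reserve some for step 7, and add the inhibitor to the rest. ROCK inhibition promotes attachment and spreading. Without it, monoculture TEER may be about halved, and pericytes can restore the missing half. Simply repeating the notebook procedure could therefore credit them with inducing a barrier they only rescued.
2. Plate 3 × 10⁶ cells/cm² on collagen IV/fibronectin. Use serum-free endothelial base with 1% platelet-poor plasma-derived serum, 2 ng/mL bFGF and 10 µM retinoic acid. These are workable starting conditions, with no guarantee of being the best.
3. Withdraw the inhibitor from both chambers after 24 hours, so that the pericytes never encounter it.
4. Next, set the co-culture inserts above pericytes growing on the well floor, at about one pericyte for every five endothelial cells. Pericytes placed on the seeding surface before or with the endothelium can destroy most of its resistance.
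5. Maintain every well in endothelial medium, because the barrier holds poorly in pericyte medium.
6. Record resistance each day for a week to capture both height and durability. Subtract the blank and multiply by 0.33 cm². Use two filters per condition in each of three or more differentiations. Present absolute peaks as well as curves normalized to that differentiation's monoculture peak, since ratios alone conceal weak controls.
7. In parallel, plate the reserved cells without inhibitor, with and without pericytes. This reveals a plating deficit that confluence, junction staining and a reading above 1,500 Ω·cm² can all miss.
8. Record rescue if pericytes help only the untreated cells and bring them near the treated monoculture. Record enhancement if they surpass a treated monoculture that stays high all week.

This guidance rests on limited evidence from one donor background, and a small true benefit is possible. Steps 7 and 8 show what holds for our line.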